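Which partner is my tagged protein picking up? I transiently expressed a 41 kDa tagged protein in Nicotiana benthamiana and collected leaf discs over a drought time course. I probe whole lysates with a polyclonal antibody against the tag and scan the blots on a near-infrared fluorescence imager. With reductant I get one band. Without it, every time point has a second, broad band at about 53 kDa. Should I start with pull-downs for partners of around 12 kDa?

Best answer: Hold off, because your first suspect is the Rubisco large subunit. It dominates leaf lysates, runs at 50–55 kDa, and can give more nonspecific signal when unreduced. That mimics a complex that reductant breaks apart. Stain for total protein and see whether your band matches Rubisco in position and shape. Then probe unreduced lysate from leaves infiltrated with empty vector. If the band is there too, it does not come from your tagged protein. This effect is thinly documented and may vary with antibody and detection system, so let that control decide.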